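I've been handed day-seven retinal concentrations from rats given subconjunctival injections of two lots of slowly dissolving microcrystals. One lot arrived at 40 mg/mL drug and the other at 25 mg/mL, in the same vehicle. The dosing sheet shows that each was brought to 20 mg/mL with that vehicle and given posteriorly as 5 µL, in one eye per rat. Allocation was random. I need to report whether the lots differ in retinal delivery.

The different stock strengths make me check what actually went into the eyes. If the same dose had been given in very different volumes, the smaller bleb might deliver several times more, perhaps by losing less to conjunctival vessels and lymphatics. I could then mistake a volume effect for a lot effect.

But every rat received 100 µg in 5 µL at the same site. Stock strength made no difference to the injected volume, so I can do the ordinary two-group comparison.

I'll look over the assay controls, quantification limit and reflux notes, then take natural logs of the concentrations. With one eye per animal, the observations are independent. I'll run Welch's t-test and exponentiate the mean difference and its 95% confidence limits to get the ratio of geometric means.

My report will show that ratio alongside the individual values, with no volume adjustment. If the interval is wide and includes one, I'll call the comparison inconclusive, since that would not establish that the lots are equivalent.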